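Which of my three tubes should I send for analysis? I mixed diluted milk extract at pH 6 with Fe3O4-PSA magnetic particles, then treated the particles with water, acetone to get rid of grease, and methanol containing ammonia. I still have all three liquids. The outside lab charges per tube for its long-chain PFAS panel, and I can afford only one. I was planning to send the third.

Send the acetone, in polypropylene with no PTFE liner or other fluoropolymer. Your plan suits a weak anion-exchange cartridge, where PFAS stay bound through organic washes. On Fe3O4-PSA, acetone alone releases most long-chain PFAS in about half a minute. Your third tube probably contains only leftovers and could read falsely negative. Tell the lab that the acetone may also contain fat.

Evidence for the split is limited, so keep the other tubes. To confirm it, process spiked milk and measure all three fractions, adding labelled standards only after elution.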